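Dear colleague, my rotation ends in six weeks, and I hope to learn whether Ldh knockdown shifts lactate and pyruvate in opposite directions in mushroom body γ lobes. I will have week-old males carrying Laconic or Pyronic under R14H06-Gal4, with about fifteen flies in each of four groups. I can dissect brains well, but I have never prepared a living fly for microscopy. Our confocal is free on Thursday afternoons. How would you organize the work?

Use your dissection skills and image fixed brains. These sensors are usually imaged live on the assumption that fixation erases genotype differences, but in your system both still report them after brief cold fixation. Learning a live preparation would consume much of your rotation for a question that doesn't need it.

**Crosses.** Pair each sensor's knockdown with a control of matched genetic background. Divide the flies among your Thursdays so that every session includes both genotypes.

**Preparation.** On the day of imaging, dissect in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount. This is where care matters most. Choose one duration, say 40 minutes, and give every genotype the same dissection time, temperature and mounting. Alternating knockdowns and controls at the bench helps.

**Imaging.** Excite at 458 nm and acquire three channels simultaneously: 480–500 nm for CFP, 525–545 nm for YFP and 595–615 nm for autofluorescence. Take one 1 μm slice through the widest part of each γ lobe and each α lobe.

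**Analysis.** Remove background and autofluorescence by linear unmixing, average YFP/CFP over each lobe, and compare genotypes separately for each sensor. Binding reduces FRET in both, so a higher ratio means less metabolite. Dividing the other way reverses that reading.

**Expected pattern.** Ldh knockdown raises the Laconic ratio and lowers the Pyronic ratio in fixed γ lobes, indicating less lactate and more pyruvate. The Ldh-poor α lobes show no detectable change. That compartment and the second sensor are your controls against a uniform optical artifact.

**Reporting.** The difference could reflect resting metabolism or arise during dissection and early fixation, so a claim about resting levels would need a matching result in living flies. Your question can be answered without that claim. Start with fixed brains on the first Thursday your males are ready, and write up both comparisons as relative differences in fixed tissue.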